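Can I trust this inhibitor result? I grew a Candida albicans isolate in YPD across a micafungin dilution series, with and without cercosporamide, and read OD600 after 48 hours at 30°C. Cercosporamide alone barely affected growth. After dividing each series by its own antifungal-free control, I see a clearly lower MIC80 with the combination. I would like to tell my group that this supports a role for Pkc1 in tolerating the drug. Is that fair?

Yes, that is fair. Cercosporamide misleads when it is paired with terbinafine, where it can miss a real Pkc1 contribution and reportedly even protects hypersensitive mutants. That pairing calls for staurosporine instead. Compatibility depends on the individual partner drug, and yours is micafungin, which cercosporamide is known to enhance. Your controls also account for the inhibitor's own effect on growth, so present the MIC80 shift as it stands. "Supports" is the right word, because firm attribution to Pkc1 in your isolate would take genetic confirmation.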